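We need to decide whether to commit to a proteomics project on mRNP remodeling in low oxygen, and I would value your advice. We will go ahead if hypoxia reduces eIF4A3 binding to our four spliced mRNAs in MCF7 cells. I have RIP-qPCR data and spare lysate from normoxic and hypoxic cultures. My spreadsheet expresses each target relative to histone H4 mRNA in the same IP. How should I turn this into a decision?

Remove the H4 normalization before deciding. Intronless mRNAs, including histone messages, crosslink weakly to eIF4A3 as a class. If hypoxia halves binding to both H4 and your targets, the ratios stay flat and you abandon a real effect.

Run eIF4A3 and matched IgG IPs side by side from the spare lysates. Express each amplicon's recovery relative to that condition's input, then divide eIF4A3 recovery by IgG recovery. Proceed if specific recovery and enrichment both fall reproducibly.

Labs differ on intronless binding, so test H4 too. It qualifies as negative only if it matches IgG and does not respond to eIF4A3 depletion.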